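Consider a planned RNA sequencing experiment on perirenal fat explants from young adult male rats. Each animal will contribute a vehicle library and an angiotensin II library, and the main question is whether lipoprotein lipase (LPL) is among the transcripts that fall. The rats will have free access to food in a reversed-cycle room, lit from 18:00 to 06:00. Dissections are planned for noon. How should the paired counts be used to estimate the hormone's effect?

Noon in this room is the middle of the rats' dark phase, and that determines what the counts can show.

For each rat, the estimate is d = log2(normalized LPL with hormone ÷ normalized LPL with vehicle). Pairing cancels the animal's baseline expression. It cannot cancel the tissue's ability to respond, since that is part of d itself.

That ability depends on the donor's state. In fed males, angiotensin II lowers LPL mRNA in fat taken six or twelve hours after lights-on, but not detectably at lights-on or mid-dark. A 12-hour fast removes the response even at six hours. Noon dissections should therefore give d near zero, and deeper sequencing would only measure that value more precisely. The remedy must come before the libraries are made.

1. Leave food available overnight and until euthanasia.
2. Collect six hours after lights-on. Here that is midnight, so it may be easier to use rats accustomed to a conventional room. Twelve hours after lights-on also works for mRNA, but intermediate times aren't established.
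3. Fix the preculture length. It is unclear whether collection time still matters after about two days in culture.
4. Split each rat's fat between vehicle and treatment, including 1 µM hormone for 12–24 hours as a reference, a dose far above circulating levels.
5. Keep depots apart, because LPL rises in treated inguinal subcutaneous fat and could offset the fall.

To justify another hour, first take fat from several fed rats then and several at six hours. Preculture identically, give vehicle or 1 µM hormone for 12 hours, and compare d directly between times. This reveals whether timing matters, though not its cause. Keep the hour if suppression is clear and similar, and switch if six hours does better. If neither responds, check food access, depot, peptide and explant health.

For this experiment, sequence fat collected from fed rats six hours after lights-on.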